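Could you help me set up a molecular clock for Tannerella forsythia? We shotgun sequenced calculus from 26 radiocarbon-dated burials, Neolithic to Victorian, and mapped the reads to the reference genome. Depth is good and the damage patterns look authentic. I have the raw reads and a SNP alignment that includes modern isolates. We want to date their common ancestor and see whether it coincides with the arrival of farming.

A clock fitted now could date the split between two species. Ancient calculus often contains *Candidatus* Tannerella abscondita, whose reads map to *T. forsythia* with convincing depth and damage. Because it lacks prtH and forsylisin, it can pass for an early lineage that later gained virulence. I would settle identity first.

1. Assemble and bin each burial's reads de novo. Keep genomes at least 50% complete and under 10% contaminated.
2. Add isolates and ancient and modern metagenomic genomes from across *Tannerella*.
3. Cluster them at 95% average nucleotide identity with dRep, and confirm that the clusters form clades in marker gene trees.
4. Map competitively against one representative per cluster, setting mixed samples aside. Assignments for samples that failed to assemble are provisional.
5. Rebuild the SNP alignment for each species against its own reference.

Then test the *T. forsythia* alignment for temporal signal and fit the clock if it passes. Run it with and without the provisional samples, and recheck any tip with excess SNPs before comparing your date with the arrival of farming.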